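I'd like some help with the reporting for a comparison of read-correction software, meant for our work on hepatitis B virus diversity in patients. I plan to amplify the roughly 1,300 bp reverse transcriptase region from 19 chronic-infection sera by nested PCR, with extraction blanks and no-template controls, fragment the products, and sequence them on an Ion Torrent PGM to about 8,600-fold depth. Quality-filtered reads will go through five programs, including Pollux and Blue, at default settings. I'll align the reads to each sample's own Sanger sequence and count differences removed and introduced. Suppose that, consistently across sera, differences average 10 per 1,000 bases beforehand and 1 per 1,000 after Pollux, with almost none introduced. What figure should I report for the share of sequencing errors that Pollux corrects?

Let's split our 10 differences per 1,000 bases into their sources. Ion Torrent errors plausibly contribute several to ten, and nested PCR roughly one or less. Real variants in chronic hepatitis B could contribute roughly one to five. Sanger reports essentially the consensus, so our score counts all of these as errors.

Will Pollux spare the variants? At 8,600-fold depth, a 1% variant has 86 reads against about 8,500. That sharp drop in k-mer counts resembles an error, so Pollux may erase it, and we would score a success. Blue faces a similar ambiguity.

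Now we size that up. If one difference is real and survives, Pollux has corrected all nine errors. If five are real and erased, it has corrected four of five errors, or 80%, while destroying the diversity we want to study. Both give our observed drop from 10 to 1, with nothing apparently introduced.

We should therefore report a 90% reduction in differences from the Sanger consensus, without calling it the share of sequencing errors corrected. That share is probably high, but measuring it needs a sequenced plasmid clone. Before choosing a program, we also need defined clone mixtures to measure variant survival.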